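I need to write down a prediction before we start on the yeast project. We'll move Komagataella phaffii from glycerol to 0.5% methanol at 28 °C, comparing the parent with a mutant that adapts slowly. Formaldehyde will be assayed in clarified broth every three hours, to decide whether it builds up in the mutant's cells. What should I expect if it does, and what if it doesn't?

Both predictions involve inferring what cells contain from what they give off. But a small metabolite can become plentiful outside through poor containment just as it can through overflow, so opposite internal states needn't look different from there.

If the yeast accumulates formaldehyde, I expect high broth readings, perhaps after a delay. If it doesn't, I might still get high readings, from cells that are slow because their carbon is draining away. We'd call both outcomes buildup.

I know that lagging Methylobacterium extorquens mutants can release several times the wild-type amount without extra formaldehyde inside or any loss of viability. Yeast oxidises methanol in peroxisomes, so I can only suspect the same ambiguity, and can't predict its size.

The useful prediction is about pellets and survival. Toxic buildup should give internal levels above the parent's and declining colony counts. Carbon loss should leave both normal while the broth level climbs. To find out, I'll inoculate densely, trying OD600 0.2 first, and at each time plate a sample and pellet 5 mL. I'll remove all broth, bead-beat in a known volume, and assay with Purpald, expressing the result per total cell volume. Since this is a bacterial procedure, I'll first confirm that the yeast break, that a formaldehyde spike is recovered, and that the parent reads clearly above blank.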